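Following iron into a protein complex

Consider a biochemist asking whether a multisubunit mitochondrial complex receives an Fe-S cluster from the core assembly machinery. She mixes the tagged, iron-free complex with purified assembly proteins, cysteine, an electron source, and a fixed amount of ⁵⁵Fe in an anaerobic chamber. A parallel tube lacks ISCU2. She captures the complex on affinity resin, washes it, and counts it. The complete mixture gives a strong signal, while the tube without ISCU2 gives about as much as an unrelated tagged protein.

Radioactivity reaches the resin by two routes. Some iron is incorporated into the captured protein, and some adheres to surfaces or comes down as precipitate. Removing an assembly factor is informative when it closes the first route without enlarging the second.

In living mammalian cells, that requirement can fail. Depleting ISCU2 provokes an iron-starvation response, so cells import more label and concentrate it in mitochondria. The excess probably forms aggregates that accompany large complexes through purification, and counts may climb although a real cluster has been lost. Specificity is then better tested by depleting the subunits that ligate the cluster.

This biochemist, however, is working with purified proteins and a fixed dose of iron. Her tubes have no iron-sensing system, no uptake, and no mitochondria to overload. Leaving out ISCU2 is a sound test, and she can analyze it in the ordinary way.

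1. She prepares replicate complete and ISCU2-free reactions with equal amounts of target and label, incubating and washing them identically.
2. She runs the unrelated tagged protein in both mixtures to measure nonspecific retention.
3. She checks on a gel that similar amounts of intact complex were captured.
4. For each mixture, she subtracts the unrelated protein's counts from the target's counts and divides by the amount of complex recovered.
5. She calculates the ISCU2-dependent fraction as one minus the ratio of the corrected ISCU2-free value to the corrected complete value.

Because omission brings her signal to about background, that fraction is close to one. She can conclude that iron incorporation requires ISCU2 under these conditions, as expected for Fe-S cluster transfer. Identifying the cluster type calls for spectroscopy or a structure.

The cellular artifact has not appeared uniformly across laboratories. Anyone carrying this experiment into cultured cells should first measure lysate iron and control-resin counts under knockdown to learn whether it affects their system.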